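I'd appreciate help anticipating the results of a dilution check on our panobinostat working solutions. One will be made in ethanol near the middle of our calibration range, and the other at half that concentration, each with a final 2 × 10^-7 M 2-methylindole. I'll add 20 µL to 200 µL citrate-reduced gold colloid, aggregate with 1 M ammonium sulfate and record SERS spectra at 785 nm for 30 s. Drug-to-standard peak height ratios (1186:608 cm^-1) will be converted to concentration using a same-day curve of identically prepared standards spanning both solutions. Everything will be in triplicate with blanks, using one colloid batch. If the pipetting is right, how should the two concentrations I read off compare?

Your readout rests on a single drug band, at 1186 cm^-1, and SERS bands do not always grow in step with one another. As surface coverage rises, an adsorbed molecule can change orientation, enhancing some vibrations more than others, so a different marker band could give a calibration with a different slope or curvature.

That would matter if you took concentrations directly from relative peak heights, or calibrated on one band and measured on another. Here the standards and working solutions use the same pair of bands, the same 2-methylindole concentration and the same colloid on the same day, and the standards bracket both solutions. However the 1186 cm^-1 band responds to concentration, that response is built into the curve and is undone when you read back from it. Another well-behaved band would give a different curve but essentially the same concentrations. Working at and below the middle of the range also keeps you away from the top end, where surface saturation would cost precision.

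The more dilute solution should therefore read about half the concentration of the stronger one, with each close to its nominal value, within the scatter of your triplicates and the calibration fit. The raw 1186:608 ratios need not differ by exactly twofold, since the curve may bend or have an intercept, but the concentrations you read from it should come out at about 2:1.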